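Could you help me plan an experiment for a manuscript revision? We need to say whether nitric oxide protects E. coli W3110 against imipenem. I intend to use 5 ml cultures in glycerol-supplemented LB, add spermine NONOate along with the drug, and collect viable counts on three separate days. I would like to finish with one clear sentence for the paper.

Add minimal glucose medium on all three days. An NO dose can spare most E. coli there while offering almost nothing in rich broth, so your present design risks a misleading negative. The pattern is known in one strain of E. coli and one of Salmonella, which makes it worth checking in yours.

Grow W3110 to OD600 0.6 in LB with 4% glycerol and in E salts with 0.4% glucose, then dilute about 50-fold without switching media. For each, prepare untreated cells, 750 µM donor, 12.5 µg/ml imipenem, and donor plus imipenem. Include 50 µM CCCP in broth, with and without drug, as your protection control.

Express 2.5-hour counts as fractions of starting counts and assess the donor's benefit within each medium. Troubleshoot if drug killing or CCCP rescue fails, reduce the donor if it kills, and verify NO delivery if only CCCP protects.

Put the media in your sentence, leaving mechanism out of it. If minimal glucose gives much greater protection, describe the tolerance as medium-dependent.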